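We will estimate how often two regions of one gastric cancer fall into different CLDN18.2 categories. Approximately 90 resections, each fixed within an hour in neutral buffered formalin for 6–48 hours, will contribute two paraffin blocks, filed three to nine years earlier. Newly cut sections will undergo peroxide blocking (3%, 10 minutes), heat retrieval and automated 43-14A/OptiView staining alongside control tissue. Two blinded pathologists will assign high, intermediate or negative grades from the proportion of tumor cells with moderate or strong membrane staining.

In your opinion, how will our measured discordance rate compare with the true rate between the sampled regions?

My first thought is whether three to nine years of storage could weaken staining enough to move tumors between categories. Antigen loss is mainly a problem for cut sections, where about 4 µm of tissue is exposed to air and moisture and can fade over weeks to months. Tissue inside a block is much better protected, and facing the block removes the exposed surface. Both blocks from a tumor have also aged together. To change discordance appreciably, fading would have to turn many moderately or strongly stained cells weak, which I think unlikely in fresh sections with amplified detection.

Next I wonder whether fixation could differ between regions. Formalin penetrates roughly 2–3 mm in six hours, against a gastric wall of roughly 5–10 mm or more, so the center of a bulky tumor could lag at the shortest times. But ischemia is brief, 6–48 hours is the accepted window, and resections are ordinarily opened and sliced. I would expect only an occasional affected block, and normal gastric mucosa, where present, provides an internal check on both fixation and storage.

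That leaves the category boundaries. Visual estimates might vary by roughly ten percentage points, so two nearly identical regions could straddle a cutoff. This affects only borderline pairs, however, and can also merge pairs that truly differ. Real regional variation in CLDN18.2 can span many tens of points. I would put the net bias at roughly a few points at most, whereas an illustrative discordance of 20% in 90 tumors has a 95% interval of about eight points either way.

I therefore expect your measured rate to be close to the true rate between the sampled regions, with no substantial bias in either direction. I would proceed as planned.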